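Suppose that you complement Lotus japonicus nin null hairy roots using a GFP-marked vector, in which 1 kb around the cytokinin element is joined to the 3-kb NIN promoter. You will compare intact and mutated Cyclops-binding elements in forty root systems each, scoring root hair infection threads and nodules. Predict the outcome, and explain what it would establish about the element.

Model answer: The importance of one part is being judged in a shortened version of the whole. Such a version can work with little to spare, so that a contributing part appears indispensable. Probably the omitted DNA offers additional binding sites or better spacing.

The shortened part here is the enhancer. With the promoter intact, most root systems will make threads, but fewer than half will carry infected nodules. With the element mutated, both threads and nodules will disappear, inviting the false conclusion that organogenesis cannot proceed without it.

That result establishes dependence only in the 1-kb construct. With a 5-kb enhancer, rescue is better and nodules survive the mutation, though threads do not. Both promoters should therefore be fused to the 472-bp core with about 2.4 kb of upstream and 2.2 kb of downstream flank, and each process scored separately.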